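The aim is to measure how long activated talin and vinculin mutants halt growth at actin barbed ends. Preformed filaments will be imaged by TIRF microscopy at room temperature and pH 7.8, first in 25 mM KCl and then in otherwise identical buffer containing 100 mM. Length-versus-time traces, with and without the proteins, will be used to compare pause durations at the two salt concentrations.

Use the standard assay as proposed, changing only the KCl. Trace individual barbed ends, identify the intervals in which growth stops, and compare the distributions of their durations between buffers. Score the actin-only movies by the same rules, so that background pauses are not credited to the proteins.

Raising salt alone does mislead when the question is whether this pair stimulates assembly. Its nucleation is lost by 75 mM KCl at 20 °C and pH 7.8, although it strongly promotes polymerization in 100 mM at 37 °C and pH 7.0. A study of that activity would need to set temperature, pH and salt jointly and keep a low-salt activity control.

Here, however, the filaments already exist, and the outcome is capping. Capping persists in 100 mM KCl at pH 7.8, so there is no lost activity to recover. Holding temperature and pH constant also allows any difference in pause duration to be assigned to salt. We will therefore collect both sets of movies at room temperature and pH 7.8 and report the pauses for those conditions.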